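A glance at a plant's overall disease grade could persuade you that a useful resistance gene does little. The gene can cut viral load and yellowing sharply while sparing leaf curl, and the curl keeps the grade high.

A Western blot can likewise make an active drug look idle. If the antibody recognises a protein bearing either one phosphate or two, converting the double form into the single may barely alter the band. Both readouts add up things that behave differently, and so understate the change.

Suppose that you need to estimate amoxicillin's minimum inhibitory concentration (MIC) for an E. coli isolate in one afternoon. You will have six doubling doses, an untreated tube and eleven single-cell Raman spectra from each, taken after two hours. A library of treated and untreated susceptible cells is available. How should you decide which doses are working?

One decision must again cover a mixture. Near the MIC, the parts line up as follows.

| Role | Plant | Blot | Bacteria |
|---|---|---|---|
| Changes | Yellowing | Double form falls | Cells with nucleic-acid bands up, protein down |
| Opposes | None | Single form rises | Cells with the reverse shift |
| Persists | Curling | None needed | Unchanged cells |
| Conceals | Grade | Band | Mean spectrum |

Averaging would cancel signal and tend to inflate the MIC. The cells also lack ready-made labels such as symptom or mass, so a model must recognise responders on either side of normal, which a linear boundary cannot do.

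Subtract the same-strain, same-day control mean from each normalised spectrum. Train a radial-kernel support vector machine on the library's differences, with untreated cells as "no effect" and inhibitory doses as "effect". Classify each new cell, vote within each tube, and take the dose where the majority switches as your estimate.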